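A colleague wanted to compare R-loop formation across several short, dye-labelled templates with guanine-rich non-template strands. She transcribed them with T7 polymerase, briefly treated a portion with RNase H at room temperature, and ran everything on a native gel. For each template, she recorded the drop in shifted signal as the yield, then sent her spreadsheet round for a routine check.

The spreadsheet measures digestible material, which may be only part of the yield. When the displaced strand folds into a stable G-quadruplex, some of the faster R-loop band can outlast mild digestion. Each entry then falls short by that survivor's share of the lane. The error tends to grow as quadruplex loops shorten, so it will not cancel between templates.

She should recalculate from the portions that received no enzyme, taking 100 × (faster band + slower band) / total lane DNA, and state both components and the transcription time.

Three controls justify counting those bands:

1. Substituting ITP plus GMP for GTP should prevent both.
2. Substituting 7-deaza-GTP plus GMP should prevent only the slower.
3. Untranscribed DNA, folded into quadruplex by slow cooling in KCl and PEG-200, should migrate well below both.

These assignments are indirect, so conflicting controls call for testing the band for labelled RNA. Protection also varies among laboratories and enzymes. She should measure hers by sampling digests over time at 25 and 37 °C beside the folded DNA.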